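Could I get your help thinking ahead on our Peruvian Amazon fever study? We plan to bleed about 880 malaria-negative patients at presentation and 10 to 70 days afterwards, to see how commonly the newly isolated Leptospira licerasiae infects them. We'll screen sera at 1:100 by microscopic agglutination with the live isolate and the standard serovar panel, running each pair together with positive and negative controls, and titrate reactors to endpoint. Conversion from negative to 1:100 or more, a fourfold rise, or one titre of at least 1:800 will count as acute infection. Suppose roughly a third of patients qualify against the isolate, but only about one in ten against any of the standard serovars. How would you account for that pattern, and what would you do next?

My first thought is whether the new isolate simply agglutinates easily, either spontaneously or with natural or cross-reacting antibodies. Spontaneous clumping would show in the negative controls. Steady background antibody would appear in both samples of a pair, so it would rarely produce conversion, a fourfold rise or 1:800. A few borderline sera could drift across 1:100, but I need to explain roughly 200 extra patients, which seems too many for that.

Could other leptospires be inducing the antibodies? Early sera do cross-react, but agglutination mainly recognises serogroup-specific lipopolysaccharide, and infections covered by the panel should generally react with their own serogroup by convalescence. An antigenically distinct local strain, however, is just what a standard panel misses.

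I would therefore read this as common infection with L. licerasiae, or a close antigenic relative, previously undetected because the panel lacked it. I would add the isolate to the local panel, tabulate how many cases rest only on conversion to 1:100, and test sera from healthy local people and an unexposed population to define background. Then I would culture acute blood and use PCR with sequencing, choosing a 16S assay that covers this species, to confirm identity and link infection to the fever.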